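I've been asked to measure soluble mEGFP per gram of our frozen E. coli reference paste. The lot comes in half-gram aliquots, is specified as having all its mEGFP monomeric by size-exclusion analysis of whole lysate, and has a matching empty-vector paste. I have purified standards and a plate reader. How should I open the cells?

I'd be assigning a whole signal to one component, which overcounts if anything else contributes, as when a contaminating enzyme's NADH consumption is credited to respiratory complex I. With fluorescent proteins, sonication can put bright aggregates into the supernatant, probably by fragmenting them. Findings are mixed, so with an uncharacterised sample I'd check against mild B-PER extraction without sonication.

But there must be aggregates to disperse, and this lot's specification accounts for all the protein as monomer. I'll sonicate on ice, spin, dilute the supernatant into the linear range, subtract the empty-vector reading and convert to milligrams per gram using the standards.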